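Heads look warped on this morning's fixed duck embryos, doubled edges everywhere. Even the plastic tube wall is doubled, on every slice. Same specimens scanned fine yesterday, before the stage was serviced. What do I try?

Try reconstructing again with a corrected centre of rotation. A doubled tube wall on every slice points to scan geometry, and the service probably shifted the axis, so this morning's data are likely recoverable.

Find the setting called centre shift, post-alignment or misalignment compensation. Preview one slice across about 20 pixels either side of the current value, then refine in half-pixel steps until the wall is single and sharp. Check slices near the top and bottom before running the full volume.

If that doesn't clear it:

- If the best value changes with height, the axis is probably tilted. Run the manufacturer's alignment routine or have the engineer realign it.
- If no value works, something may have moved. Compare the first and last projections of a 360° scan, which should nearly match. If there is a jump, reseat and tighten the holder, then rescan.
- If it persists with a secure holder, scan a rigidly mounted pin or ball. Doubling there suggests stage wobble or a rotation error, so send the engineer that scan along with yesterday's good one.

Keep the raw projections, and have the alignment recalibrated even if the software fix works. Before taking measurements, check the tube diameter against yesterday's scan, because a moved stage can also change the magnification.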